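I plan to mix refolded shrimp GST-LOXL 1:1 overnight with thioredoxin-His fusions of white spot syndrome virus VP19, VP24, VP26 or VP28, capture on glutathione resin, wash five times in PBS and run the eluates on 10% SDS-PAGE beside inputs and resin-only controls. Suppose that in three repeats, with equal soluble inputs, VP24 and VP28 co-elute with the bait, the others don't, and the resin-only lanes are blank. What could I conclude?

Each envelope fusion starts in solution and can stay free, precipitate overnight, or attach to the bait. Free protein leaves in the washes. Precipitate or resin-binding protein could travel with the beads, but would also appear in matched resin-only lanes, which are blank. Retention therefore depends on the bait.

Attachment could occur through the tags. However, all four preys carry thioredoxin-His at equal soluble input, so a tag sticking to LOXL should bring down VP19 and VP26 too. Their absence largely dismisses that route. Capture by GST is not formally excluded, but GST would have to bind two particular envelope proteins firmly enough to survive five washes while ignoring the others. That is unlikely for this usually inert carrier. Sticky, misfolded bait is also possible, although the selectivity argues against indiscriminate adsorption.

During washing, complexes that dissociate quickly are lost, so an empty lane cannot exclude weak binding. The survivors reach the gel, where the prey fusions, roughly 30 to 45 kDa, should separate from intact bait. Bait fragments would be expected with all four preys, so they explain the selective bands poorly.

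The reasonable conclusion is that recombinant LOXL binds VP24 and VP28 selectively in vitro, probably directly if the proteins are purified, with no detectable binding to VP19 or VP26 under these conditions. A GST-only lane would confirm the assignment to LOXL. The result does not establish affinity, binding to intact virions or a role in infection.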